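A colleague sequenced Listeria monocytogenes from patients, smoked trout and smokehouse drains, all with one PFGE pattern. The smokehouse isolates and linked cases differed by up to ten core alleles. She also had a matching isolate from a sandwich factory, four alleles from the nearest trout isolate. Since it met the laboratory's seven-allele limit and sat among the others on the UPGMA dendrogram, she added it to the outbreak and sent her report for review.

The sandwich isolate's membership is not yet established. One lineage can reach unconnected factories, leaving an outsider closer to some outbreak members than they are to each other. Your limit and UPGMA both reward that closeness, so their agreement adds little. Build a neighbor-joining tree, which allows unequal rates, from assembly-based calls or combined assembly-based and assembly-free calls. Root it on the same sequence type with another PFGE pattern. Retain the isolate provisionally only if it falls within the clade of smokehouse isolates and linked cases. Confirm with whole-genome MLST or SNPs, and check traceback.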